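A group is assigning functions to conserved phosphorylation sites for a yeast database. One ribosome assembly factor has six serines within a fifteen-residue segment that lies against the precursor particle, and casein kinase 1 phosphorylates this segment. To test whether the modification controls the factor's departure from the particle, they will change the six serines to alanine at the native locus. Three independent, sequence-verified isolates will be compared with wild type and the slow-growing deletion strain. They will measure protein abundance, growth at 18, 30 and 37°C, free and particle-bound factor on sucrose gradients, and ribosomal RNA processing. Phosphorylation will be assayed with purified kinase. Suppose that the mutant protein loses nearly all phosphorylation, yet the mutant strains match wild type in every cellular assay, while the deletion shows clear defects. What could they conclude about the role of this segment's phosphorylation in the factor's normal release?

The deletion's clear defects tell me that the factor matters and that the assays can detect its loss. Expression from the native locus at normal abundance excludes compensation by overproduction, and three independent isolates make a chance suppressor unlikely. Growth alone could conceal a release defect, but the gradients and RNA processing look more directly, and the cold condition is a demanding test of ribosome assembly. Near-complete loss of phosphorylation suggests that they removed the main sites, although a purified kinase cannot report everything that happens in cells.

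I therefore accept that this mutant leaves the particle well enough without phosphates on those serines. Does it leave for the same reason as the normal protein? The segment lies against the particle, and the substitutions remove six hydroxyl groups within fifteen residues. Those groups may form hydrogen bonds that help hold the factor in place. If phosphorylation normally triggers release by disrupting such contacts, alanine could disrupt them in advance.

The mutant would then lack both the switch and the grip that made the switch necessary. A severe loss of binding should appear as extra free factor, so the normal gradients exclude that. A moderate loss, however, could still allow recruitment through other contacts and permit departure without phosphorylation. Growth, processing and the bound fraction could all look normal, even if every wild-type molecule relied on phosphorylation to leave. The same results would follow if the modification were irrelevant, and I cannot confidently choose between these accounts.

They do predict different responses to briefly inactivating the kinase. If wild-type factor became trapped while the mutant still departed, I would infer that the substitutions bypass the requirement. If both were trapped, I would suspect another target of the kinase. That is the one comparison I would add before assigning a function.

For now, I would record that the six-alanine mutant has no detectable defect under the conditions tested, and leave the role of this segment's phosphorylation in normal release marked as unresolved.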